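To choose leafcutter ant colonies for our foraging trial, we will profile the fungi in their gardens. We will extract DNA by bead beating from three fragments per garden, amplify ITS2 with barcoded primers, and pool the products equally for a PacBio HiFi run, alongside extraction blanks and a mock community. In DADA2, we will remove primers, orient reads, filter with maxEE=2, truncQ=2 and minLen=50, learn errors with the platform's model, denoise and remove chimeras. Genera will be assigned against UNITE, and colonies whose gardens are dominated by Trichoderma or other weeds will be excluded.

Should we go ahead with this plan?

The error that would matter most here is losing Trichoderma reads selectively, so that a weedy garden passes as healthy. Quality filtering can do this when a taxon's sequence provokes poor base calls, since truncQ=2 cuts at the first very bad base and maxEE=2 discards reads with too many expected errors. With HiFi, however, an insert as short as ITS2 is read many times over, and the consensus should be accurate from end to end. I think your filters are very unlikely to remove enough of any genus to change a decision. You also remove primers first and impose no fixed truncation length, so natural variation in ITS2 length is preserved.

Extraction efficiency, primer matching and ribosomal copy number will distort the proportions somewhat. That would matter for estimating biomass, but much less for asking whether a weed has overtaken the Leucoagaricus cultivar. Bead beating should open both, and the mock community should expose any gross bias against the taxa it contains. Reagent contaminants are unlikely to compete with so much fungal DNA, and your blanks cover that possibility. Likewise, ITS2 separates Trichoderma species poorly, but you only need the genus.

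Gardens are patchy, with fresh leaf material in some parts and exhausted substrate in others, so three fragments could miss a small infection. They are much less likely to all miss a weed that dominates the garden, which is your criterion for exclusion.

Yes, I would go ahead with the plan as written. The method suits the decision you need to make, and the relevant controls are already there.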